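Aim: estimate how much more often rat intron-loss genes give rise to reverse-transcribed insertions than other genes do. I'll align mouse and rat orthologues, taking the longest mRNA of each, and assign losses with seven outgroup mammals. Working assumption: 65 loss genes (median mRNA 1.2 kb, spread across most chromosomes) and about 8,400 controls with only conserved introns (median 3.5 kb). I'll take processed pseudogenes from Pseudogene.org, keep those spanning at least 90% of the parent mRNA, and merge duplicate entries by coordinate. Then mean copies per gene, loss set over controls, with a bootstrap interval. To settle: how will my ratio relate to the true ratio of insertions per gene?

I first wonder whether copies of short mRNAs are simply easier to find. A homology search should readily detect a recent copy of either a 1.2 kb or a 3.5 kb transcript, so search sensitivity alone probably matters little.

The 90% rule worries me more. It suits cataloguing convincing retrocopies, but as a count of insertions it assumes that both groups yield nearly complete copies equally often. LINE-1 reverse transcription starts at the poly(A) tail and frequently stops early. A typical loss gene needs about 1.1 kb copied to qualify, while a control needs about 3.2 kb. Using the longest mRNA adds to this, since complete copies of shorter isoforms can fail too.

If, purely for illustration, half the insertions from short genes passed and a sixth from long genes did, equal insertion rates would give a ratio of three. The bootstrap would merely put an interval around that biased value.

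So I expect my ratio to overstate the true ratio of insertions per gene, plausibly by twofold or more, although a real excess may remain. I would count truncated copies too, requiring the same fixed length of 3′ sequence for every gene and allowing for alternative polyadenylation, and then compare against controls matched for mRNA length.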